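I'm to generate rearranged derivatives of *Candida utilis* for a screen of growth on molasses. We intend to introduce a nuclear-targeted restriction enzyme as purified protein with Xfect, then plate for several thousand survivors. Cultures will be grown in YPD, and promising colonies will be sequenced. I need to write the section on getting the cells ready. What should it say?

Continued cutting in later generations might alarm people, but we're supplying no gene from which to make more enzyme.

The choice I could get wrong is whether to breach a protective layer just because the payload looks too big for it. If the payload can already get through, breaching sacrifices the protection for no return. Here I'd be making spheroplasts, which must rebuild their walls before forming colonies. Those that failed would shrink my library, and I might blame the nuclease and lower its dose.

Xfect doesn't require that sacrifice. By some unidentified route, even tetrameric β-galactosidase enters intact *C. utilis* about as well as it enters spheroplasts. Young cultures and the right buffer are what help, raising that reporter's activity some two and a half times over the standard PBS procedure.

So my section will say to leave the cells undigested, collect them below OD600 1, and resuspend at 4 × 10⁷ per mL in 10 mM MES, pH 6.0, without salt. They'll get an hour with the complexes, a PBS wash, and 30 minutes in YPD at 30°C before plating. I'll titrate the nuclease, and confirm rearrangements at its sites, in those intact cells.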